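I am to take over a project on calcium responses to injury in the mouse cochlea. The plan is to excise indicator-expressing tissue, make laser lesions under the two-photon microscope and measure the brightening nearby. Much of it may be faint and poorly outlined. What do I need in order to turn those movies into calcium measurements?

My movies will record indicator light plus whatever the tissue contributes, and this tissue can brighten by itself, spontaneously or after injury. Its damage response lasts about as long as averaged GCaMP responses, and PPADS can reduce the activity outside the immediate response. Neither timing nor blockade will identify calcium for me.

I'll first lesion several sites in about three age-matched, indicator-free mice, with identical settings and analysis, and compare raw fluorescence changes. If their brightening is negligible, I'll carry on. Otherwise, I'll include them in every condition and count only the clear excess in verified expressing cells.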